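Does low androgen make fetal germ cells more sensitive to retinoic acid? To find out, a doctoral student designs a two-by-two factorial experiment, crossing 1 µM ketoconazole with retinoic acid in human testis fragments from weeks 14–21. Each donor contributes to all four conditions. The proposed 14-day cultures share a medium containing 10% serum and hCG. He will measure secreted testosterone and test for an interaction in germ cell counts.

**1. What should he change first, and why?**

He should drop hCG from all four conditions and create a fifth, with 1 IU/mL hCG, to demonstrate Leydig cell responsiveness. A shared ingredient seems as though it should cancel out, but hCG can blunt the very suppression that defines one factor. He might then find no interaction simply because no group was short of androgen.

**2. Will tissue this old provide a usable signal without stimulation?**

It should, because basal secretion is sufficient when accumulated over the culture. He should save the entire medium at each 48-hour change and assay one 14-day pool per fragment. Ketoconazole should remove somewhat under half of the testosterone output.

**3. What must he verify before testing the interaction?**

At each retinoic acid level, he should calculate 100 × (1 − ketoconazole value/mean of that donor's corresponding controls) and confirm suppression with a paired test. Support for the hCG effect is sparse and varies by laboratory, so he should also check it on spare fragments, crossing ketoconazole with hCG, before ever restoring the original recipe.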